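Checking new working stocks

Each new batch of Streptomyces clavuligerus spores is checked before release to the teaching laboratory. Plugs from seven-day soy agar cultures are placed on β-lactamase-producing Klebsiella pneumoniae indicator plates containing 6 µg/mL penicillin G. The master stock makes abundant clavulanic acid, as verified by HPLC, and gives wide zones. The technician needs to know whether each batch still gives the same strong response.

Abundant clavulanic acid inhibits enough β-lactamase for even 6 µg/mL penicillin G to clear the lawn. That dose can miss weak producers, so searches among unknown isolates need plates at 0, 6 and 60 µg/mL before anything is scored negative. This check concerns only strong production by a known strain, and the usual dose is adequate.

1. Grow the batch and master stock side by side for seven days, because production changes with culture age.
2. Add 10 µL of 60 mg/mL penicillin G per 100 mL of indicator agar, so that results remain comparable with earlier records.
3. Place equal plugs from both cultures and a sterile plug on the plate. The sterile plug checks that the medium causes no clearing.
4. Repeat on penicillin-free agar, to distinguish direct antibiotic activity.
5. Release batches whose penicillin-dependent zones resemble the master's on an even lawn. Hold those with clearly smaller or absent zones, since they fall short of the required response whether or not a trace of inhibitor remains.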